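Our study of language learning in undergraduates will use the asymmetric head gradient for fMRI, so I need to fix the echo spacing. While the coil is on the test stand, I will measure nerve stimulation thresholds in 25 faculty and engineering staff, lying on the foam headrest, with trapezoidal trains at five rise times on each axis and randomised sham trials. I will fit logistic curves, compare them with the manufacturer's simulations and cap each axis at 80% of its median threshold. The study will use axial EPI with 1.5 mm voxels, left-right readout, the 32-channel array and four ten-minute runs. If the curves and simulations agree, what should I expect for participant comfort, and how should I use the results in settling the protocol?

Agreement with the simulations would reassure me about the coil and my measurements, but only for the arrangement tested. Shams should control for suggestion, and five rise times should define the threshold curve well enough to interpolate. A cap at 80% of the median does not mean that nobody feels anything, however. If thresholds have a standard deviation of about 20%, roughly one person in seven would still notice stimulation at the cap.

My volunteers are also older than my participants. Smaller heads and bodies might raise the students' thresholds, while more excitable nerves might lower them, so I cannot confidently assign a correction. Acoustic noise and forty minutes of scanning will affect comfort too, although neither undermines the threshold measurements.

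The more specific risk is head position. I am measuring on a foam headrest, whereas the 32-channel array may lift the head, tilt it or change how far it enters the bore. In an asymmetric head gradient, a shift of a couple of centimetres could appreciably change the electric field around the brow and nose. A left-right readout could then cause facial tingling or pain below my cap, especially with long EPI trains and simultaneous phase blips. The simulations might share the test stand's positioning and so agree without revealing this. I don't know the size or direction of the shift, but even mild, repeated twitching could distract students from learning and increase motion.

I will treat the curves as provisional limits and fix the echo spacing only after a pilot in about a dozen undergraduates, positioned in the actual array and running the actual EPI sequence. Staying within the scanner's limits, I will shorten the spacing stepwise towards the cap, stopping at any discomfort, then back off from the earliest reported sensation and confirm that setting over all four runs.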